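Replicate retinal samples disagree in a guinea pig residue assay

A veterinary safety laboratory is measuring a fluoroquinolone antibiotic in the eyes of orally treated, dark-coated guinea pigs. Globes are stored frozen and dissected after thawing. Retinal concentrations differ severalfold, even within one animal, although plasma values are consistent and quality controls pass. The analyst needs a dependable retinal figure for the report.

The likely cause is drug-laden pigment clinging unevenly to thawed retina. Averaging cannot help, because every fragment pushes the result upward.

With new eyes, aspirate fluids before enucleation, then firm the globes in 10% neutral buffered formalin before detaching the retina. Start with 90 minutes at room temperature. That timing comes from rats, so verify the separation microscopically.

Pigmented rat eyes seem to keep most of their drug, but guinea pigs need their own check. Divide the concentration in fixed, combined retina, RPE-choroid and sclera by that in the unfixed opposite eye.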